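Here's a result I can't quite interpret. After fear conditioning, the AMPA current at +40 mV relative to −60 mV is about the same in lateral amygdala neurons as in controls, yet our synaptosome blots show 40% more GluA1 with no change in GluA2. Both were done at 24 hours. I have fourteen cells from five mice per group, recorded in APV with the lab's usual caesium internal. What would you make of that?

My first suspicion is that your internal lacks spermine. Endogenous polyamines wash out during whole-cell recording, so GluA2-lacking receptors lose their rectification. Check the recipe, then consider these in order:

- If spermine is absent, repeat with 100 µM added fresh. Also try 50 to 100 µM NASPM, since greater block after conditioning would reveal these receptors independently of rectification.
- The extra GluA1 may be extrasynaptic or intracellular, as synaptosomes contain both pools. Blot a PSD fraction or use surface biotinylation.
- The change may be in inputs or cells you did not sample, so test thalamic and cortical pathways separately.

If spermine was present, both results may be right. Synaptic insertion of these receptors can be transient, so add an earlier time point.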